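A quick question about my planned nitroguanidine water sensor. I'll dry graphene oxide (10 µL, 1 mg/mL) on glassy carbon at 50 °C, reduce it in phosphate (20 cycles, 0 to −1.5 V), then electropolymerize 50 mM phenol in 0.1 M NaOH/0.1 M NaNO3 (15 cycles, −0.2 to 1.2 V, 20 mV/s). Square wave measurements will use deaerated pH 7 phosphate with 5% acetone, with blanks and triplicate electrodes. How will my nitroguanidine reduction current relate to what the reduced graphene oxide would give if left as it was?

The reduced graphene oxide on its own should be a good surface for this, with a large conductive area and plenty of defect sites where nitroguanidine can be reduced. So what does the phenol step add? In NaOH you have phenolate, which oxidizes to radicals that couple into a polyphenylene oxide type film. That film is an insulator, and you should see the phenol oxidation peak collapse over the first few cycles as it covers the active surface.

Could enough nitroguanidine still get through? It is small, and rough graphene may leave some pinholes, but 15 slow cycles in 50 mM phenol give ample opportunity to coat whatever remains active. There is no template in the bath to leave imprinted cavities, and 5% acetone won't strip the coating. Any nitroguanidine held by hydrogen bonding would still need to reach the carbon to react.

Expect a much smaller reduction current than on uncoated reduced graphene oxide, possibly barely above the blank. For sensitivity, leave out the phenol step.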